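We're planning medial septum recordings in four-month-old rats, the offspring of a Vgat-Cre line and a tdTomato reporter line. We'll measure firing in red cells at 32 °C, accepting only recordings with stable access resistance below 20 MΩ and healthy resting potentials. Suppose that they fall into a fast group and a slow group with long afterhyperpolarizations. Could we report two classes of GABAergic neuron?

**Best answer:** Many readers will wonder whether the slow cells are simply damaged, but your acceptance criteria guard against that. I would ask about using an inherited, indelible label to say what a cell is now. That kind of label adds up gene activity over a lifetime. Cells that shared a gene when immature can end up the same color despite having quite different adult identities.

In your rats, any septal neuron that once made enough Cre will still be red at four months. The septum also contains cholinergic neurons, which typically fire slowly and have long afterhyperpolarizations. You could report two firing patterns among labeled cells, but calling both GABAergic might turn ordinary cholinergic neurons into a new class.

I can't say that your rat line does this. The grounds for suspicion come from mouse basal forebrain, where a Vgat-IRES-Cre cross can mark most cholinergic neurons and adult virus marks very few. ChAT-Cre crosses there are usually as specific as virus, although reports are mixed and both methods need ChAT staining.

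So fill your cells with biocytin, stain for ChAT, and test red cells in separate sections for Vgat RNA. If the slow group is cholinergic, repeat the recordings with a Cre-dependent fluorophore AAV in adults carrying only the driver. Pilot the volume and coordinates for rats, starting from the mouse procedure of injecting about 30 nl at eight weeks and patching four weeks later.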